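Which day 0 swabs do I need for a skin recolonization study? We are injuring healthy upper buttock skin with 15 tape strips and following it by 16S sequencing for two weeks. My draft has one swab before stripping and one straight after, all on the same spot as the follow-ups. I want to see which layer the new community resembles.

Reads come from skin bacteria plus background contamination, and each strip removes more of the bacteria. By about 15 strips their DNA is undetectable, so your second swab would mostly describe background.

Take the deep baseline at about 10 strips instead. Give 0, 5 and 10 strips their own patches on the buttock opposite the injury. Make one 15-strip wound per follow-up, and swab every patch only once. Findings differ among labs, so verify by qPCR that your deep baseline exceeds blank swabs, and go shallower if it does not.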